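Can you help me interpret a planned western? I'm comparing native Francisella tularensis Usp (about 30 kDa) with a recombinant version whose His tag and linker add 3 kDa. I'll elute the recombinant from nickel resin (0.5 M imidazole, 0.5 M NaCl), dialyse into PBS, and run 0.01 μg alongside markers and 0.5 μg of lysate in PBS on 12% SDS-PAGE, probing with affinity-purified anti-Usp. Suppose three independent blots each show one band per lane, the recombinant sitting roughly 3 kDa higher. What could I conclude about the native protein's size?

A 12% gel resolves proteins around 30 kDa well, so a 3 kDa difference should be visible, and its direction and size match the tag and linker. A single band with an affinity-purified antibody, reproduced on three blots, makes the assignment to Usp convincing.

Unequal salt can distort migration, and the nickel eluate starts with plenty of salt and imidazole. For that to create the shift, though, much of it would have to reach the gel. You are dialysing into PBS, the same buffer as the lysate, so the samples will have essentially the same ionic strength. The protein loads are also far too small to distort the lanes.

You could conclude that native Usp runs at about 30 kDa, as expected for the full-length protein, and that the tag and linker account for the recombinant's higher position. There is no sign of substantial cleavage or a large modification, within the gel's resolution of roughly 1 to 2 kDa.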